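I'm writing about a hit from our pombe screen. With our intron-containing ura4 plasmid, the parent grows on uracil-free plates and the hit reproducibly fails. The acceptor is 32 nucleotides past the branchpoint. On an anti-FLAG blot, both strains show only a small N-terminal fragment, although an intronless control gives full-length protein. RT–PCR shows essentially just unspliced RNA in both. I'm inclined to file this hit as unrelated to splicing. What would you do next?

Keep the hit and strengthen the reporter. Your parent makes enough Ura4 to grow but too little to see, so these assays could not have revealed a decrease. The fragment and control show that expression and detection work.

Shorten the spacing to about 21, 16 and 12 nucleotides without introducing another acceptor, and repeat all three assays in both strains. Judge splicing with an intermediate version that gives the parent a clear product, and look for a reduction in the hit, even if both now grow. Retain the original plasmid for growth tests.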